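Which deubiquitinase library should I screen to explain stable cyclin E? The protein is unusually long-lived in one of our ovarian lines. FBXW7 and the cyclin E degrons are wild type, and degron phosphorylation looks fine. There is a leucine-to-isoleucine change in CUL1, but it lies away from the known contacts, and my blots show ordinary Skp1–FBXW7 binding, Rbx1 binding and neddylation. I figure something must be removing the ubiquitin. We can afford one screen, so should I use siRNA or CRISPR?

Before buying either, test your premise that the ligase works. Your blots show that it assembles. A subtle cullin substitution can allow that and still cripple degradation, seemingly by weakening substrate binding to the adaptor. Your screen could then be hunting for an enzyme that removes ubiquitin which was never attached.

First, knock down CUL1 and FBXW7 individually, and inhibit the priming kinase GSK3, in your line and several wild-type lines. Verify each perturbation and watch for cell-cycle shifts. If cyclin E climbs in the controls but stays flat in yours, the pathway is probably already off.

Second, compare vector, wild-type CUL1 and your variant at matched expression. Add a proteasome inhibitor briefly so that cyclin E inputs are equal, pull down FBXW7, and divide the recovered cyclin E by the recovered FBXW7. A lower ratio with the variant points to poor recruitment.

The precedent is slim and involves CUL3, so see whether correcting your allele shortens cyclin E's half-life. If recruitment and ubiquitin transfer prove normal, an arrayed siRNA screen is reasonable.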